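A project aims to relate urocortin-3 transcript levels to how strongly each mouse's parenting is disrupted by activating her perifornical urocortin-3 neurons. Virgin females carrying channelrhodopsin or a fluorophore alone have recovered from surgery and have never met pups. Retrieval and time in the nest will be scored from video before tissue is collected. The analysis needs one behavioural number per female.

Write observed care as starting tendency plus learning minus suppression. Subtracting a stimulated test from an earlier baseline seems to isolate suppression, but suppression itself depends on history. One unstimulated first encounter can establish parenting that these neurons no longer override. The scores then shrink towards zero, and transcripts get correlated with noise.

The first encounter must therefore be stimulated, which puts the reference session second and the comparison third. Keep females pup-naive and run five-minute tests with the laser ON, OFF, then ON, a day apart, treating controls identically. Expect the deficit mainly in session three.

For each female, d = OFF − second ON contains suppression minus practice. Controls estimate practice alone, so z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average z for fraction retrieved and fraction of time in the nest with pups.

This score is unvalidated. Before correlating it with transcripts, check that it varies more among stimulated females than controls, agrees with latency changes and is not explained by locomotion, viral expression or fibre placement.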